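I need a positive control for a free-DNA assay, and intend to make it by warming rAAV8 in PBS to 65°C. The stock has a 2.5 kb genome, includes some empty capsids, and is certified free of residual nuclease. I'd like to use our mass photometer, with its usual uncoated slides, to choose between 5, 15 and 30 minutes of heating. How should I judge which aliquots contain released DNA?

You needn't fear leftover enzyme destroying the DNA, given that certificate. Consider instead that your product will appear in a range where the starting material makes a background of its own. If the process that creates the product also suppresses that background, the total says little about yield.

Released genomes fall around 0.7–1 MDa. Intact rAAV8 gives a broad spread across that region, probably from capsids repeatedly touching and leaving the slide. At your temperature, capsids containing VP1 and VP2 become adherent and the spread recedes. Subtracting the unheated sample would remove too much, so you might discard a useful aliquot. Subtracting only buffer would leave the artifact in, making even unheated stock seem rich in DNA.

Since low-mass counts alone don't identify released material, define your signal by nuclease sensitivity. Split a portion from each time point, and from unheated stock, into digested and mock-digested halves. Plot the complete histograms, negative masses included. Look for a distinct peak near 0.8 MDa that disappears on digestion. A broad spread on both sides of zero that follows capsid unbinding should not be scored as DNA.

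Don't substitute the empty fraction, which can rise just because full capsids are lost faster, unless you track both populations against an internal standard. Choose a time that reproducibly gives the nuclease-sensitive peak, and keep the undigested remainder as your control.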